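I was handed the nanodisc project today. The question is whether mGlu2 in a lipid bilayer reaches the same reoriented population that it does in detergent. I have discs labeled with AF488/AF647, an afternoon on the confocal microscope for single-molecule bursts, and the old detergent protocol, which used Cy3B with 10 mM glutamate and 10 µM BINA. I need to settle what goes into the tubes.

If I rushed, I could blame the lipids for a FRET drop caused by stray donor-channel photons. BINA raises fluorescent background at 488 nm, and subtraction won't retrieve the bursts it hides. I'll therefore use 1 µM instead of the Cy3B protocol's 10 µM. With saturating glutamate, that preserves recognizable bursts and full reorientation in detergent. Discs may differ, so I'll check that both doses give matching reoriented fractions in Cy3B-labeled discs. The background is only qualitatively documented, so I'll also compare protein-free blanks with and without BINA.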